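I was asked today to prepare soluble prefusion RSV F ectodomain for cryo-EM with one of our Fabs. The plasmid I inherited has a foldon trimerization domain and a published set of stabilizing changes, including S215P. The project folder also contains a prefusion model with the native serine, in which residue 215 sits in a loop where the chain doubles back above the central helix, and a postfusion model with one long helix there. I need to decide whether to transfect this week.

Before accepting a proline, I should ask what shape the backbone has at that position in the state I want. Trouble comes when the desired state needs a straight helix just as the postfusion state does. HSV-1 gB is like that, and H516P drives it into a kinked, primed intermediate, probably because both end states pay the penalty.

Here the model with the native serine answers the question. Residue 215 already lies in a bent hinge before fusion, and it joins a continuous helix only on refolding. The bend therefore was not created by the mutation. A proline should fit the starting structure and hinder the final one, which is exactly the selectivity I need. I have no reason to remove it or to design a replacement cross-link.

I will transfect the plasmid as it is, purify the secreted trimer by affinity and size exclusion, add the Fab and freeze grids. During processing I will do the ordinary 3D classification and compare the map with the prefusion model.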